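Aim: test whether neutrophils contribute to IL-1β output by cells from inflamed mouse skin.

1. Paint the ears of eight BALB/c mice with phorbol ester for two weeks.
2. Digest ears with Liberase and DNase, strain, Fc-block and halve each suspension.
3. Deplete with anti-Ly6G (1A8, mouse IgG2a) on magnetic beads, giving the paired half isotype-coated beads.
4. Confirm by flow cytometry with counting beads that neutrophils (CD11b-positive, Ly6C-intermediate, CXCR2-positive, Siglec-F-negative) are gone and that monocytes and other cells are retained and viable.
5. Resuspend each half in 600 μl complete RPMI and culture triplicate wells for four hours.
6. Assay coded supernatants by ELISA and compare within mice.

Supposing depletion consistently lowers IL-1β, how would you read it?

A fall in IL-1β could mislead if the beads removed other producers, especially monocytes. However, 1A8 recognizes Ly6G without the Ly6C binding associated with Gr-1 antibodies, and your absolute counts check that other cells remain present and viable. The original clone is a rat antibody, but recombinant mouse IgG2a versions exist. That Fc region could engage myeloid receptors, which your Fc block and isotype-coated beads address.

Bound antibody could also hide Ly6G and make depletion look complete, but your gate identifies neutrophils independently of it. CXCR2 can fall with inflammation or digestion, although the paired control shows whether the population remains detectable, and any missed neutrophils would tend to shrink the difference. Resuspending both halves in equal volumes is appropriate because it keeps the remaining cells at matching concentrations, whereas equalizing total cell numbers would enrich them in the depleted half.

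Digestion and handling may stimulate cells, but both halves share that history, and neutrophils bound by anti-Ly6G leave with the beads. Some neutrophils may die in culture and release precursor that the ELISA detects. The short incubation limits this, and it would matter chiefly for a claim about mature, active cytokine. Likewise, depletion cannot distinguish neutrophils releasing IL-1β themselves from neutrophils prompting other cells to release it, but either counts as a contribution under your aim.

I would read a consistent decrease as good evidence that neutrophils contribute, directly or indirectly, to IL-1β output by these inflamed skin cells in culture. Provided the flow checks pass, I am fairly confident that the risk of a depletion artefact is low, and I would go ahead as planned.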